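To rank force fields, the physical models behind protein simulations, researchers score simulated structures against experiment. Repeated runs of one protein supply error bars, but omit the differences between proteins, which can exceed those between force fields. In general, repeats cannot measure uncertainty from anything they all share.

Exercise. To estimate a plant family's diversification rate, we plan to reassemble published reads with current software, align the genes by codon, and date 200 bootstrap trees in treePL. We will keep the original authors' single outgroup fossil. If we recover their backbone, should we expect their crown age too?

Solution. No. The replicates all descend from one alignment, as the simulations did from one protein. Crown age is roughly the calibration age times the ratio of crown depth to calibrated node depth. Processing can probably alter that ratio while leaving relationships intact, so both age and rate will look too precise.

Processing alone can move an age by half or more, in a direction you cannot assume. Reproduce the original pipeline alongside yours, and filter each alignment to samples with at least 15%, 50% and 80% of genes. For all six versions, re-estimate branch lengths, cross-validate smoothing and date the bootstraps with the same fossil. Report ages and rates as sensitivity ranges.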